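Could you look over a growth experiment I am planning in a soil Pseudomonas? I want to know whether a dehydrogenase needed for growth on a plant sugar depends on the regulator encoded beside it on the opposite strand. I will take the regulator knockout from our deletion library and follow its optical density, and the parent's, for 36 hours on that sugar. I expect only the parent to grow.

First align the knockout primers' homology arms to the parent genome and inspect the deleted interval on both strands. In the E. coli Keio library, deleting yqhC also removes the start of neighboring yqhD, which is reason to check yours. A dehydrogenase gene missing its promoter and start codon would very likely be inactive, whatever regulates it.

If neighboring genes and their control regions are intact, proceed, adding an unrelated knockout with the same cassette. If the deletion reaches the dehydrogenase gene or its control region, report a combined disruption and test a narrower, sequenced deletion inside the regulator.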